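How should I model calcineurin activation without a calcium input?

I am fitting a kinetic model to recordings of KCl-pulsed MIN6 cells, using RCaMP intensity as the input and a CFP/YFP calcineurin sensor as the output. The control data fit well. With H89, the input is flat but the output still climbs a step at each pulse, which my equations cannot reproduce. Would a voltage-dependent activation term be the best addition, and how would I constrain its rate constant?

Check the input before adding a term. Those steps suggest Ca²⁺ spikes too small for RCaMP, and your new rate constant would simply absorb them.

Transfect sister dishes with RCaMP plus high-affinity YC-Nano50, dropping the calcineurin sensor because it also occupies CFP/YFP. Repeat your pulses with and without H89 present throughout. Both indicators should follow the control pulses. If YC-Nano50's ratio rises and recovers with each H89 pulse, beyond buffer-exchange artifacts, a zero input is wrong. That establishes spikes in parallel cells, but uncalibrated ratios cannot supply amplitudes for your fit.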